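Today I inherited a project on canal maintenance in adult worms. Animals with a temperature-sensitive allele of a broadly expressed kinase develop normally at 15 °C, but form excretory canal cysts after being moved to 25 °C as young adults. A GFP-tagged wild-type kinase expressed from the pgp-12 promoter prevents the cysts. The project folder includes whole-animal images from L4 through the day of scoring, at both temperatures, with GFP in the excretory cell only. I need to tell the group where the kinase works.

I should report cell-autonomous rescue of canal maintenance. I would hesitate over a hatching phenotype, because pgp-12 and glt-3 reporters are also active in other embryonic tissues. That would call for a cleaner promoter, such as T28H11.8, or cell-specific depletion.

Here, however, the mutant kinase works until the adult temperature shift, and our images place the rescuing protein only in the excretory cell throughout the period that matters. I will compare cyst counts in shifted siblings with and without the transgene, show those images, and keep the present driver.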